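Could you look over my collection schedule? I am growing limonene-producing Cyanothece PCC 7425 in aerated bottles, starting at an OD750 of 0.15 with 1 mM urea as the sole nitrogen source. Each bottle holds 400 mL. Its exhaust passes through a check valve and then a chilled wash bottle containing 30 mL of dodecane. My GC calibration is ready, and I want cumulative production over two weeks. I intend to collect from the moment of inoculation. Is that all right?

Your dodecane sits downstream of a check valve, so the cells never touch it. Early collection becomes costly when the solvent lies directly on a dilute urea culture, where it can slow growth enough to reduce the final yield. That is the case for holding an overlay back for about 72 hours. Your bottles have no such layer, so start collecting at inoculation as you intended.

1. Connect the traps, check the joints for leaks, and keep airflow equal across bottles.
2. Supply another 1 mM urea about every fourth day, and watch for yellowing from around the end of the first week.
3. Sample each trap regularly, recording the concentration and the volume withdrawn.
4. Put a second trap in series on at least one line to see whether limonene escapes the first.
5. At harvest, add the mass remaining in the traps to the mass removed in samples, and divide by the 0.4 L culture volume.

Report this as limonene recovered from the exhaust. Leaving the traps disconnected at first would only let product escape.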